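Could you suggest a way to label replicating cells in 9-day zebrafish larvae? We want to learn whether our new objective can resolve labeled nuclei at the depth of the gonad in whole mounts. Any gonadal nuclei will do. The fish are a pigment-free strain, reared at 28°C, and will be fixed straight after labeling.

Most people would worry about pigment hiding the gonad, but your strain has none. A subtler issue is that labels fed to living cells miss any that fail to incorporate them. Helicase assays have a comparable gap, since an obstacle that probably just hinders loading can look like one that stops movement. With EdU immersion, dividing larval germ cells can stay blank amid labeled soma. The cause is unproven and reports conflict, so anyone measuring their division should check with phospho-histone H3.

That may happen in your fish, but it cannot change your answer, because somatic nuclei test the optics equally well. Use 200 µM EdU for 24 hours, fix, and run the click reaction. Most somatic gonad cells should label, giving you plenty to focus on.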